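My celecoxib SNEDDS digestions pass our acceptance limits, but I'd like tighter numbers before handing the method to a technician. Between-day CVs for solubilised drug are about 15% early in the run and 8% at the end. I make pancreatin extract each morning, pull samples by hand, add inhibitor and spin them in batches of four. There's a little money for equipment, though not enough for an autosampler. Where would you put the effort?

I'd put the effort into sample timing and quenching. Scatter that shrinks late in the run suggests timing or enzyme activity differences while concentrations are changing quickly.

- Preload tubes with inhibitor, typically 5 µL of 1 M 4-bromophenylboronic acid per mL of sample, and mix immediately at a timed draw.
- Spin each early sample straight away, or after a fixed short delay. Inhibitor stops lipolysis, but celecoxib can keep precipitating while tubes wait for a batch. Remove the supernatant promptly and dilute it into solvent.
- Reserve one pancreatin lot, standardise extraction and time on ice, and dose by tributyrin activity. Overlaying your existing NaOH curves will show whether early digestion varies between days.

To find out which matters most, split one early sample and spin half immediately and half after your longest usual wait. If they agree, concentrate on the enzyme.

Spend the money on a small dedicated centrifuge beside the vessel, ideally one that holds 37 °C, then a positive displacement pipette. If you already have a suitable centrifuge, buy the pipette and a stock of pancreatin.

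Write the allowed delays into the procedure, and have the technician run a reference formulation on three separate days. About 10% early on would be a reasonable target, and I wouldn't chase the final 8%.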